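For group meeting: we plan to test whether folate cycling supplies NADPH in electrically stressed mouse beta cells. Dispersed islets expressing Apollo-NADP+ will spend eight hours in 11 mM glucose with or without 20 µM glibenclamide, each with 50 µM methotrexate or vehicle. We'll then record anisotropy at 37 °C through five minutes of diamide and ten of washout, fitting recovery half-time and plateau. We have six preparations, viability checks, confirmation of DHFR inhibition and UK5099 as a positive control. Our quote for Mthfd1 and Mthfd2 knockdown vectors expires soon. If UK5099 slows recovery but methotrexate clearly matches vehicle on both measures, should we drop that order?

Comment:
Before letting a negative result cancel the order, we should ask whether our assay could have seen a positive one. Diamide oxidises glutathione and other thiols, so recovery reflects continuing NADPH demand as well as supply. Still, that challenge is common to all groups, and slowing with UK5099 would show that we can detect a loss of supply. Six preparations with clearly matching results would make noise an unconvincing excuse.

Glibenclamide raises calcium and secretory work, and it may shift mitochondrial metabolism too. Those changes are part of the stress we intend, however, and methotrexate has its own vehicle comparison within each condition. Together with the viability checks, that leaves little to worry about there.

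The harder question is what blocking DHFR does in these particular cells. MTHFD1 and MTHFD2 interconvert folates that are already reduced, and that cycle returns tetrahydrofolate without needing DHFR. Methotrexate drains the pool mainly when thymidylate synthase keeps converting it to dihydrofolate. That might make long exposure seem safest, but what else could the drug do while the cells are adapting? If it prevented the change that creates a need for folate cycling, we would see no deficit.

Only experimental evidence from stressed beta cells settles which way this falls, and there is little of it. One hour of methotrexate tends to leave the recovery plateau below baseline with the half-time unchanged, while eight hours can abolish that effect, possibly by inhibiting NAD kinase and preventing NADP+ pool expansion.

Our planned null could therefore be false, and we should not drop the order on it. We'll add methotrexate during only the final hour of the full eight-hour stress, and examine that arm's plateau before deciding.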